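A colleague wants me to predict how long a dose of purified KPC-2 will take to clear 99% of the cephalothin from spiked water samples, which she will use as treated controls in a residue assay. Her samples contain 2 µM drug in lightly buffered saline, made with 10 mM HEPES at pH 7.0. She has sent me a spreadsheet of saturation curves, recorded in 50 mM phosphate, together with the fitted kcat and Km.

With substrate well below Km, the time is ln(100)/((kcat/Km)[E]), so my answer is only as good as that ratio. The spreadsheet's ratio will not transfer to her samples. Phosphate acts as a competitive inhibitor of this enzyme, and with a Ki of about 7 mM, a 50 mM solution drives Km up severalfold, just as it does inhibitor IC50 values. Since kcat hardly moves, I would predict a wait several times too long, however good the fits look.

I could divide Km by 1 + 50/7, but that is only a rough guide because the real shift varies with conditions. I need fresh curves in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, at her pH and temperature, with phosphate carryover below roughly 0.5 mM.

Alongside them I will run 10, 40 and 100 mM phosphate, all brought to one ionic strength with NaCl. If Km tracks phosphate and kcat stays flat, competition explains the discrepancy. I will base the prediction on the HEPES constants and verify it with one time course in her actual samples.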